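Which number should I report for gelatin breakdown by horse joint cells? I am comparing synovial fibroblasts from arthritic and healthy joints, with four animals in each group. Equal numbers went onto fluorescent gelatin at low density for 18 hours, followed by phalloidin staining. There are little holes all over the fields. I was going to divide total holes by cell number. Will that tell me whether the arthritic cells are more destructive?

That ratio mixes digestion at the cell's underside with possible digestion by secreted, vesicle-borne protease. The second can change much more than the first, and a combined figure would understate it.

Make a filled mask from the phalloidin channel and count holes blind, marking each as inside or outside. For each horse, report the percentage of cells with underlying holes, inside holes per degrading cell, and outside holes per unit of cell-free area (field area minus mask area). Keep density and timing matched, because that last value does not correct for cell number. Get your background from a coverslip incubated without cells, since gaps between cells may really be digested.

Fibroblasts crawl, so outside holes might be old footprints. Film both groups on the same gelatin, as speeds on other coatings may not carry over. If the group with more holes is no faster, travel is an unlikely explanation, although more active cells could still leave more footprints. Before claiming secretion, run zymography on serum-free conditioned medium, loaded by cell count.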